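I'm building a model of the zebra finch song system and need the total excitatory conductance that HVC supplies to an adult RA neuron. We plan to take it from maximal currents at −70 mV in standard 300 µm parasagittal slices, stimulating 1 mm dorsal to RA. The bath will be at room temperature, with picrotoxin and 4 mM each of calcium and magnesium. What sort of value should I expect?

Most people would ask first about contamination by fast inhibition, which your picrotoxin takes care of.

The harder issue is that you want a total for the intact animal from a sliver cut along an anatomical axis. Nerve tracts have no obligation to follow such axes. Those that slant across the cut are trimmed away, and the remainder still produce a convincing plateau as the stimulus rises, so nothing in the recording announces the loss.

Here the parasagittal plane looks right because HVC and RA are similarly placed relative to the midline, but the connecting axons probably pass out of it. I would expect your maximum to be low, by an amount that I can't predict. Your model would then understate HVC's influence, and you might compensate by giving other inputs too much weight.

Oblique slices can retain connections that straight ones lose. In your recording conditions they give maxima of roughly 0.8 nA, with wide variation between cells, or around 11 nS for a reversal potential near zero. To cut them, divide the brain at the midline and glue each medial face to a platform sloping at about 26°, dorsal side down. Pick the slice with over 600 µm of RA and the most incoming fibers. Since the advantage has never been quantified, begin with a few birds in which one side is cut flat, and see whether tilting raises the maximal current without changing single-fiber size. Take your conductance from the plane with the larger maximum, and enter it as a lower bound for those recording conditions.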